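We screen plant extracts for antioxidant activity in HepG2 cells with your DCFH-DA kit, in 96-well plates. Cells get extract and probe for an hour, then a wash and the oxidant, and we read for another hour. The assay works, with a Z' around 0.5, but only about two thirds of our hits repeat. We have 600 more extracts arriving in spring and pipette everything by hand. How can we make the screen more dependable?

I would run every extract in duplicate, on separate days and in different well positions. A Z' of 0.5 is borderline, and two thirds confirmation is respectable at that level. Most failures are probably extracts near your cutoff, which your old data will quickly show. If they instead cluster by edge, row or day, handling is the main problem.

The wash and oxidant addition usually contribute most of that noise. HepG2 cells clump and lift, so seed a single-cell suspension on collagen-coated plates, rest them for 20 minutes before incubating, and wash gently. Add fresh oxidant with an electronic multichannel, the purchase I would make first.

Fill the outer wells with buffer and use the inner 60 for 48 extracts, six vehicle wells with oxidant, three quercetin controls and three without oxidant. That makes about 26 plates in duplicate. Normalize the area under each curve to its own plate's controls.

Confirm hits with a six-point dilution series and a viability test, since dead or missing cells mimic antioxidant activity. Use ATP or neutral red, because polyphenols reduce MTT directly. Also mix hits with fluorescent DCF to catch quenchers.

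Before spring, rehearse with 20 old extracts, including some that failed to repeat. Aliquot the new ones on arrival, since repeated thawing and precipitation can change what you retest.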